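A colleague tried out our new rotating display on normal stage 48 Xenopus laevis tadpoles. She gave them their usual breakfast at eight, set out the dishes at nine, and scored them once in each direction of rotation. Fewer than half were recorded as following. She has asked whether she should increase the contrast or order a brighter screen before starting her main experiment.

Only a moving tadpole can be scored for direction, and an hour after breakfast many are likely to be lying still. Her low figure therefore says little about the screen. She should count the motionless animals, then repeat after about 24 hours in clean medium without food, skipping that morning's meal and feeding once scoring ends. A meal just beforehand belongs to avoidance training. This advice comes from bench experience, and the size of the benefit is unknown, so she should verify that most animals now swim and look healthy.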